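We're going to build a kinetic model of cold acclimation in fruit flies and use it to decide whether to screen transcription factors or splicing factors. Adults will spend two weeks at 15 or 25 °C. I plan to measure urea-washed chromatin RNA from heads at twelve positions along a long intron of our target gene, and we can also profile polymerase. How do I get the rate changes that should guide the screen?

Split each harvest and measure those twelve positions in total RNA as well. In a long plant intron, chromatin can lack the slope expected from faster splicing and make a response look purely like initiation. Whether that extends to flies is open, but it would send you into the wrong screen.

1. Collect once RNA levels have settled. These calculations need steady state, which rules out the first hours after cooling.

2. Plot the 25 °C total RNA profile, calibrated against genomic DNA. This step determines how you read the ratios. A fall from 5' to 3' says lariat degradation is quicker than elongation, making cancellation of their gradients unlikely. If neither speed changes, a cold/control total ratio climbing toward the 3' end then signifies slower splicing. With a level or climbing control profile, allow for cancellation.

3. Get the speed change from your polymerase data. Divide counts between −150 and +400 bp of the first major polyadenylation site by those in the rest of the gene body. Given constant termination dwell time, this index's fold change estimates the fold change in speed.

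4. Fit the two cold/control profiles together using S(x) = F × [(L − x)/v + 1/ks + f × x/kd]. F is productive initiation, L intron length, x position, v elongation speed, ks splicing rate and kd lariat degradation speed. Fix the lariat fraction f at 1 for total RNA, and share its fitted chromatin value between temperatures.

5. Run versions with chromatin f at zero, with f free and with kd varying by temperature. Carry an uncertainty of a third to a half on the ks change into your model.

6. Measure spliced/unspliced ratios and mRNA half-lives at both temperatures. Divide the ratio's fold change by the half-life's fold change to estimate the change in splice-site cleavage. Compare directions, as ks includes additional steps.

Screen transcription factors if both ratio profiles are flat and cleavage is unchanged. Include splicing factors if the alternative fits and the cleavage estimate all shift the same way.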